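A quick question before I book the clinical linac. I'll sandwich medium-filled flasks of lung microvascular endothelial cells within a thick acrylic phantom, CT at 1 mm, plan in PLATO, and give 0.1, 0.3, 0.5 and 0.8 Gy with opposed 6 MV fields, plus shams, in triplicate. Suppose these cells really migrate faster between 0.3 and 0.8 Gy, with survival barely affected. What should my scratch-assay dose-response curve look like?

The first thing to check is whether your cells receive the planned dose. Filled flasks inside thick acrylic provide buildup and backscatter, and opposed 6 MV fields should be uniform to within a few percent. Your lowest dose needs only roughly 5–7 monitor units per field, where output can be slightly nonlinear, but it would take errors of tens of percent to blur your dose steps. A chamber reading in the phantom will cover that. Planning CT adds roughly 0.01–0.03 Gy, and nothing if you scan dummy flasks.

Scratch closure also includes proliferation, so a radiation-induced division delay could offset faster movement even with survival intact. At these doses, though, any delay should be brief, and a confluent endothelial monolayer closes mainly by migration over the first 8–16 hours. That is unlikely to hide a real increase. Transport, cooling and time in filled flasks could shift the baseline, but your shams share those effects if they make the same trip.

You should therefore see the effect you propose: closure near sham at 0.1 Gy, then faster closure at 0.3, 0.5 and 0.8 Gy. Plotted as closure rate, that is a step or rise into an elevated range; plotted as remaining gap, it is the inverse. Your assumption doesn't determine whether that range plateaus, climbs or peaks, and these doses won't show where the effect ends. Go ahead and book the linac, keep the interval between irradiation and scratching constant, and measure while the gaps are still open so that complete closure doesn't flatten the curve.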